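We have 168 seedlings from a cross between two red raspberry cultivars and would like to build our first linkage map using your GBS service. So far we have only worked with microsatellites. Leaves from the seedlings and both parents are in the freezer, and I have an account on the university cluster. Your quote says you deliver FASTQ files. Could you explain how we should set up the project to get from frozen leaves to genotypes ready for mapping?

You extract DNA, we make and sequence the libraries, and you turn the FASTQ files into genotypes on your cluster. Your 168 seedlings are plenty for a first map.

1. Extract from about 50 mg of young leaf, kept frozen until ground. Use a plant column kit, or CTAB with PVP if phenolics are troublesome, and include RNase.

2. Aim for at least 20 ng/µl in 30 µl by fluorescence assay, confirming submission requirements before shipping. Check integrity on a gel and test digest a few samples before extracting everything.

3. Run about six of your microsatellites to exclude selfs and outcrosses before paying to sequence them.

4. Randomise the seedlings over two plates, with a blank in a different position on each. Include each parent four times, since every marker depends on their genotypes, and duplicate six seedlings to measure error.

5. Agree the enzyme and depth with us. I would start with PstI and MspI at about two million reads per seedling. ApeKI gives more loci but needs more sequencing to call heterozygotes reliably.

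6. Back up the FASTQ files, demultiplex with Stacks process_radtags if necessary, and trim adapters with fastp. Align to a chromosome-level red raspberry genome with BWA-MEM and call all samples together with bcftools, requesting depth and genotype quality fields. Skip duplicate removal, because GBS reads naturally share start positions.

7. Set genotypes below 10 reads or quality 20 to missing. Keep biallelic SNPs scored in both parents and 90% of seedlings, dropping those with excessive depth or repeated impossible genotypes. Also require about 40 to 60% of seedlings to be heterozygous, since mappable markers should be near half. This removes most false SNPs, which can pass quality filters but usually appear in only a few plants. Expect a few thousand markers, with duplicates agreeing at about 99%.

8. Import the VCF into OneMap as an outcross, or use Lep-MAP3 if depth is low. Markers heterozygous in one parent should segregate 1:1, and those heterozygous in both 1:2:1. Build each parent's map first.

Keep some DNA back, as previously mapped microsatellites will tie your groups to published maps.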